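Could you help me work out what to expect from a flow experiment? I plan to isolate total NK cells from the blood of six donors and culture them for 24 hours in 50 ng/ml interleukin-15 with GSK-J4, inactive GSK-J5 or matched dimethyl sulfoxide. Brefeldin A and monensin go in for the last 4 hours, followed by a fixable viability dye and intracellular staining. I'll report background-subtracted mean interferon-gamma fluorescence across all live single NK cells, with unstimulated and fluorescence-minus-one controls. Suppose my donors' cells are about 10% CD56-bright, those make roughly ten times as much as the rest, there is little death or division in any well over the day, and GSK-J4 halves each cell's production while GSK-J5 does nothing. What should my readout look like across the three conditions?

Expect GSK-J4 to give about half the background-subtracted signal of dimethyl sulfoxide, with GSK-J5 matching the solvent control, so roughly 50, 100 and 100 after normalising within each donor.

The CD56-bright cells supply just over half the signal despite being a tenth of the population, so a shift in their share could move the mean. With little death or division, however, the mixture stays essentially the same across wells. If dim cells make 1 unit and bright cells make 10, the control mean is 0.9 + 1.0 = 1.9, and halving both gives 0.95. Use the arithmetic mean, which preserves this proportionality. Absolute fluorescence will vary among donors, but each should show about the same twofold drop.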